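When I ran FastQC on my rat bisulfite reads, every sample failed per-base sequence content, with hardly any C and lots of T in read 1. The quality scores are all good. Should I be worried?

No, that's what a normal directional bisulfite library looks like. Unmethylated C is read as T, and most rat cytosines are unmethylated, so FastQC's expectation of balanced bases doesn't apply. Read 2, if you have it, should show low G and high A. Carry on as usual:

1. Trim adapters with Trim Galore, using your kit's recommended clipping, or --rrbs for standard MspI libraries.
2. Align with Bismark or bwa-meth, and deduplicate unless it's RRBS or amplicon data.
3. Confirm conversion of about 99% or better from an unmethylated spike-in. Without one, look for non-CpG methylation around 1% or less, though brain is naturally higher.
4. Check the M-bias plots and exclude skewed read ends when extracting methylation calls.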